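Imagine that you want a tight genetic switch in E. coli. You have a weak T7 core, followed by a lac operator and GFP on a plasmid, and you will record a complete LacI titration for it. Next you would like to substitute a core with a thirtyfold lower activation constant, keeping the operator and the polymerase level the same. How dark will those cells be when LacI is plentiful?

They will be brighter than competitive binding predicts. That model promises background, but T7 promoters leak even under saturating repressor. The leak follows drive, x, which is polymerase level over the core's activation constant. So add δx outside the binding fraction, and fit δ for this repressor and operator arrangement. Thirty times the drive predicts about thirty times the leak above background. Run a no-polymerase control to locate that background. If the weak core reaches it, you may drop δ only at that drive. Otherwise, predict the strong core's floor, measure it, and reuse δ only if they agree.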